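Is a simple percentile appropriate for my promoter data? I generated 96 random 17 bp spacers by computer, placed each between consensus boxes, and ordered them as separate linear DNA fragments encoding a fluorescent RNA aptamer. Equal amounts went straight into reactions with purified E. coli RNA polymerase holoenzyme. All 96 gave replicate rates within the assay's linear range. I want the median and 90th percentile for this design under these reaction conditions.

Yes, ordinary percentiles are appropriate. Strong promoter libraries become misleading when variants must survive in cells before being measured, since harmful ones can vanish and leave an artificially low ceiling. Your fragments went directly from synthesis into purified reactions, and every design was measured, so that filter never operated.

Average the replicates for each promoter and calculate the median and 90th percentile across the 96 averages. Bootstrap over promoters for confidence intervals, remembering that the upper percentile rests on fairly few values. Report both for your reaction conditions.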